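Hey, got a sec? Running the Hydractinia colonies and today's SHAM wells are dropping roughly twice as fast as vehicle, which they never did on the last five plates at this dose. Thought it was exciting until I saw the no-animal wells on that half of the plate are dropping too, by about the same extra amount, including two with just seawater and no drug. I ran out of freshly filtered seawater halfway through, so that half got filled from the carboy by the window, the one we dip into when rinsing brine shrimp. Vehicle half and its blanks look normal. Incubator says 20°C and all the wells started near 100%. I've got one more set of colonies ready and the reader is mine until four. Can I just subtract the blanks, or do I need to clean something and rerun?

Rerun it with freshly filtered seawater. The carboy has very likely picked up bacteria and organic matter from the brine shrimp. Your seawater-only wells show the extra drop without animals or drug, so there's no sign of a SHAM effect here.

Subtracting the matching blanks gives a rough check, but I wouldn't report it. Treatment and water source are completely confounded, and bacterial respiration can change during a run and differ around colonies.

To finish by four:

1. Filter enough seawater from a clean source through 0.2 µm for the whole plate plus rinses. Bring it to 20°C and aerate it. Avoid refiltering the carboy water, since dissolved organics pass through.
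2. Remake any SHAM dilutions that touched that water, using fresh tubes, tips and reservoirs.
3. Use a new plate if you have one. Otherwise, clean the plate and seal as the sensor manufacturer recommends and rinse thoroughly, since leftover ethanol or bleach can affect both readings and animals.
4. Before committing your last colonies, run 20 to 30 minutes of blanks once the temperature has settled: clean water, clean water with SHAM, and carboy water in a few wells you won't reuse. If only the carboy wells fall, you have your answer.
5. Load the colonies with SHAM and vehicle interspersed across the plate, and at least three blanks for each. If time is tight, skip step 4 and include those checks in this run.

If clean blanks still fall on the same half, suspect residue in the wells or a temperature difference, so swap the plate and let it equilibrate longer. If you can't get normal blanks or fit in a full run, save the colonies for your next slot.

Rinse today's exposed colonies in clean seawater and keep them apart from your stocks. Then label the carboy for brine shrimp only.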